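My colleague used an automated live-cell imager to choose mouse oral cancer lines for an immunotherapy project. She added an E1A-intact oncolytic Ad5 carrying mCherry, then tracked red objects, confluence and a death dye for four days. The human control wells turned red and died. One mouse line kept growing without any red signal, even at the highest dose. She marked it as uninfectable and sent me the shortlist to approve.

I would hold that exclusion until she has measured E1A. Her imager records reporter accumulation, growth and death, and all three can look unchanged when a virus enters a mouse cell but halts after early expression. More frequent images cannot close that gap. The rejected cells might still increase MHC I and CD80 and make a treatable tumor.

She should prepare lysates at 24 and 48 hours from wells given 0, 10, 100 and 1,000 PFU per cell. The E1A blot needs her human control and a sample washed immediately after virus addition. Borderline bands call for RT-qPCR, with a reaction lacking reverse transcriptase. Any newly made E1A earns the line a place. Its absence at the top dose, with a working control, justifies removal.

If the line stays, she should stain for both surface markers at around 100 PFU per cell and compare all live cells with mock, ignoring mCherry when gating. The precedent is a single line and backbone, so benefit must still be tested in immunocompetent mice.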